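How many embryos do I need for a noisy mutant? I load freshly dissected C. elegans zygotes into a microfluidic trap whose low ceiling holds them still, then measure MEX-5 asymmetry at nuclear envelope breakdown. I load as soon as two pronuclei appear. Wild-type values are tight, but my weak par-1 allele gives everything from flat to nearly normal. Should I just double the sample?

Change when you load first. That ceiling squeezes embryos as a coverslip does, and squeezing during polarity establishment can make weak mutants erratic while wild type looks fine. More embryos won't remove that artifact.

Let them polarize in the mother. For every genotype, check in transmitted light and keep only zygotes whose maternal pronucleus had started migrating before trapping. Seeing two pronuclei doesn't establish that. Discard younger or doubtful ones instead of letting them age in the chip.

The evidence comes from one allele under coverslips, so compare the mean and spread of early and late loads at nuclear envelope breakdown.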